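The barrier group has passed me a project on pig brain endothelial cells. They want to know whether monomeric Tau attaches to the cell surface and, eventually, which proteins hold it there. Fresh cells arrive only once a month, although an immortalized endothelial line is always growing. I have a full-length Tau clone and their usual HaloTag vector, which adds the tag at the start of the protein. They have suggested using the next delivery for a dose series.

My first decision is which end of Tau can carry the load. The usual vector is tempting because the N-terminus lies far from the repeats that bind heparan sulfate. However, APEX2 in that position can wipe out cell binding, seemingly by obstructing a separate membrane-binding region. HaloTag is similarly bulky, so I will favor the C-terminus. Otherwise I might report that endothelium ignores Tau when my probe simply cannot attach. I cannot rely on a flexible spacer or a larger dose to prevent that.

I am extrapolating from a different tag and cell type, and the mechanism is only inferred, so I need a direct check.

First, I will purify both orientations and HaloTag by itself. Next, I will give the immortalized line equimolar series of all three, bracketing 200 nM, for 30 minutes at 4 °C without serum. After cold washes, I will blot the lysates for the tag, with the input proteins alongside.

For every concentration, I will calculate net binding as the fusion signal minus the free HaloTag signal. The construct with a rising net curve earns the fresh pig cells. If its counterpart stays at background, I will suspect the tag's position. If neither rises, I need to try untagged Tau before saying that the line lacks sites.

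When we move on to finding partners, I will swap in APEX2 and repeat the orientation check. Then I can label with biotin-phenol and peroxide and select proteins enriched over free APEX2. Each serious candidate will need co-immunoprecipitation with Tau lacking the enzyme, a binding test with its purified ectodomain, and an uptake assay after knockdown. I will also include heparin competition, since I cannot infer heparan sulfate dependence from other cells.

For now, I will tell the group that the cloning and pilot must come before we use a delivery.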